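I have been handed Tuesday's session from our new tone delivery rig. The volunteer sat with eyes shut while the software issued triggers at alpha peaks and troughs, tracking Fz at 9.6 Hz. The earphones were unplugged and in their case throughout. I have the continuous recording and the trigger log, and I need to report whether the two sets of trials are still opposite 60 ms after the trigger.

Can I filter in both directions here? That becomes risky when a sound evokes a large response, which can leak backward and make conditions that were opposite at onset look almost aligned 60 ms later, despite good targeting. But the earphones were unplugged, so these triggers evoked nothing that could leak.

I'll use the ordinary pipeline, then. I'll apply a zero-phase band-pass of 7.2–12 Hz to the continuous recording, take the Hilbert transform, and read its angle 60 ms after each trigger. Then I'll report each condition's circular mean and the difference between them.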